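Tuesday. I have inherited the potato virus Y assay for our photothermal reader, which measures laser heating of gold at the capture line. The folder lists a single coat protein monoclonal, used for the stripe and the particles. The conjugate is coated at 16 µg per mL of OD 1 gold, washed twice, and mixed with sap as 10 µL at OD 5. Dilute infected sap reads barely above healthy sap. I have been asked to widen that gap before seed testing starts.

What catches my eye is that one clone does both jobs, and the gold gets to the virus first. It could fill the sites the stripe needs during their brief contact. Neither washing twice nor a repetitive coat rules that out, and the laser cannot measure gold that has gone into the wick. More coating or more conjugate might lower my reading.

I need to know what that 16 µg represents. I'll salt-challenge a coating series on OD 1 gold and find the least antibody that holds A540/A620 near 3. Then I'll make blocked, washed batches at 0.5, 1, 1.5 and 2 times that amount, checking spectra for aggregation and adding levels if these don't bracket 16.

Each batch gets run at OD 0.5, 1, 2, 4, 6 and 8, always 10 µL, with dilute infected sap and healthy sap in duplicate. I want the highest stable signal with quiet blanks, and I'll extend the range if it lands on an edge.

I shouldn't presume less will win. Evidence for masking is thin and labs disagree, with optima near OD 0.5 for some strips and 4–6 for others. Replicated sap dilutions will tell me whether I have beaten the inherited recipe.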